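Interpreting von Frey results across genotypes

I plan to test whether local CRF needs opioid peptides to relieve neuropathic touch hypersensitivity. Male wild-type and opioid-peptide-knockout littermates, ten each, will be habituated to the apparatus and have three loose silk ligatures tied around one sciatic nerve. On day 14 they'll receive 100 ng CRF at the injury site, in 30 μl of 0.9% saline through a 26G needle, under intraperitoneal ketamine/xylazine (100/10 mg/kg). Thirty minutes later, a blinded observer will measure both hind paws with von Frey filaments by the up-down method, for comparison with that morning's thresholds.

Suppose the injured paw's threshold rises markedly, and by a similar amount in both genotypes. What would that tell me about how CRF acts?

A von Frey threshold reflects touch sensitivity only if the mouse is alert and able to withdraw, so consider everything it receives between the two readings. The needle and 30 μl of saline could irritate the nerve or dilute local mediators, but I would expect a small change or extra sensitivity, rather than a marked rise. The silk provokes inflammation, but that is present at both readings and helps recruit the leukocytes on which CRF might act.

The anaesthetic is a much larger matter. Ketamine/xylazine at 100/10 mg/kg typically immobilises a mouse for roughly 30 to 60 minutes, with sedation lasting longer. At your test time, the animals will probably be anaesthetised or barely recovering. Ketamine also blocks NMDA receptors and xylazine activates alpha-2 adrenoceptors, and both actions reduce neuropathic hypersensitivity without needing the missing peptide. Together with motor suppression, that could push thresholds to the filament cut-off in both genotypes. Because the morning baseline was taken awake, all of this gets counted as a CRF effect. The uninjured paw will probably rise too, although subtracting its change would not rescue the comparison, since the drugs can affect sensitised and normal paws differently.

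The result would therefore tell you essentially nothing about how CRF acts, and would not show that it works independently of opioid peptides. Residual ketamine/xylazine is the likeliest explanation, and it could conceal a completely opioid-dependent effect. Inject under brief isoflurane, which wears off within minutes, confirm normal posture and walking before testing, and include saline-injected animals of both genotypes. A rise over saline in wild types that is lost or reduced in knockouts would then support a requirement for the peptide.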